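A genome researcher would reasonably expect that sorting sequence into two parental copies preserves it all. Yet FALCON-Phase drops the ends of alternative sequences that do not align with the primary assembly. A later search may report genes missing that were present in the input.

A biochemist likewise expects a cold spin to leave soluble protein in the liquid. Receptor-coated particles of the signalling protein BAFF, however, precipitate on ice for unexplained reasons and leave with the pellet. The mechanisms differ, but both preparations manufacture an apparent absence.

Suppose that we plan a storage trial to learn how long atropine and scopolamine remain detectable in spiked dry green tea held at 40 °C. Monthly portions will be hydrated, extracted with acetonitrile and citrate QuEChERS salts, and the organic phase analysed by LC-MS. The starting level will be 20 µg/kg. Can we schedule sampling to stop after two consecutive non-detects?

The stopping rule relies on absence from a retained fraction, which can reflect removal during preparation as well as true disappearance. The organic phase matches the aligned sequence or the supernatant, while the aqueous phase matches the dropped ends or the pellet. At citrate pH the alkaloids are nearly all protonated, and probably remain partly in that aqueous phase. Any decline would reach the detection limit early, ending the trial too soon and understating persistence.

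Adding water markedly lowers the signal from tea spiked with these alkaloids, so settle the extraction before fixing the calendar. Start with 2.5 g of dry tea, labelled standards and 20 mL of acetonitrile alone, shaking for 30 minutes before adding 1.6 g of salts. Compare hydrated portions at the same acetonitrile volume by raw area, since internal-standard correction conceals losses. Hydrate only if that test warrants it, and base the stopping rule on the chosen method's detection limit in tea.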